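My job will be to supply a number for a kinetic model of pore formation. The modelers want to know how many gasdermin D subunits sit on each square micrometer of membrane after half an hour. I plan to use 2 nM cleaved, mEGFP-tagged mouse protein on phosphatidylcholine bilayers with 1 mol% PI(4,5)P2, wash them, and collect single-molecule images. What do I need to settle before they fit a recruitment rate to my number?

The number of spots left on a washed bilayer depends on the buffer as well as on the protein. In this system, 30 minutes with 1 mM DTT, TCEP or 2-mercaptoethanol brings that number down. If I added one out of habit, the modelers would build the loss into their rate. I will therefore dilute and incubate with none.

Subunits per area equal spots per area multiplied by mean subunits per spot. I need to secure the first factor, with background subtracted and dilution accounted for, before I estimate the second from brightness. Even a perfect brightness calibration cannot recover absent spots.

Since labs get different results with reductants, I should find out how our batch responds. I'll halve a cleaved sample at 2 nM, expose one half to 1 mM DTT for 30 minutes with pH matched, and image both on the same lipids beside an uncleaved control.

The modelers will get the reductant-free value, with the buffer stated. DTT stays out unless it gives a signal far above that control with no drop in count or brightness.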